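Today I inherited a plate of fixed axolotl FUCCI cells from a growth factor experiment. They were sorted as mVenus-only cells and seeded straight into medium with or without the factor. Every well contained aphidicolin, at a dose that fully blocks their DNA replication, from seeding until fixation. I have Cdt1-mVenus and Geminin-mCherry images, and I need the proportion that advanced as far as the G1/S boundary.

Most people would start by counting double-positive nuclei as having reached G1/S, and here that is right. In freely cycling axolotl cells, both colors recur at G2/M, and I would need EdU spanning G2 and mitosis to label that later group. These cells started in G0/G1 and could not replicate, so none reached G2. I'll count double-positives, add any that went on to mCherry alone, and divide by all reporter-positive nuclei. Experience with this reporter differs between labs, so I'll also check that the wells lack mitotic figures.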